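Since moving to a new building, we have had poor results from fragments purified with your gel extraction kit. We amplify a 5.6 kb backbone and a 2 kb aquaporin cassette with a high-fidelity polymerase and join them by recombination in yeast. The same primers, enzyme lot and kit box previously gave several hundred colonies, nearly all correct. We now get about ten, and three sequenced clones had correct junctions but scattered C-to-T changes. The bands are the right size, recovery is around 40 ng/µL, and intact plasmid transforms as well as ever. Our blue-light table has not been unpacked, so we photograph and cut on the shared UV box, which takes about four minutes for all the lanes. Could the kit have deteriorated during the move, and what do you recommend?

The UV box is much the likeliest cause, and your kit is probably fine. UV creates pyrimidine dimers, which leave band size and yield unchanged but make DNA difficult to replicate. That explains the lost colonies, and C-to-T changes are the characteristic mutation. Four minutes is ample exposure, particularly at 254 or 302 nm. Your intact plasmid transforms normally because it never goes on the box.

For the next attempt:

1. Amplify both fragments afresh from the original templates. Discard the exposed DNA, since reamplifying it can carry mutations forward.

2. Unpack the blue-light table and use a compatible stain, such as SYBR Safe or GelGreen. Take any UV photograph only after removing your bands.

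3. If you must use UV, run a little of each product in a guide lane, cut that strip off and view it alone. Mark the band positions, then realign it and excise from the unexposed gel.

4. Alternatively, if each PCR gives one clean band, skip the gel. Digest plasmid template with DpnI for an hour at 37 °C and column-purify.

5. Transform your usual amounts, including backbone-only and intact-plasmid controls. Colony numbers should return to several hundred.

For a quick check today, look at the sequences you already have. Changes mostly at cytosines next to another pyrimidine strongly support UV damage, and they appear as G-to-A when the other strand was hit. For a direct test, split one PCR, excise half under blue light and half with your current UV routine, and purify both with the same kit.

If the blue-light sample also performs poorly, compare it with a fresh kit. Check that the wash buffer was tightly capped, redissolve any precipitate in the binding buffer, and include the dry spin before elution.

I would set aside all the clones made with UV-exposed fragments, because they may carry mutations outside the regions you read. Confirm their replacement by whole-plasmid sequencing.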